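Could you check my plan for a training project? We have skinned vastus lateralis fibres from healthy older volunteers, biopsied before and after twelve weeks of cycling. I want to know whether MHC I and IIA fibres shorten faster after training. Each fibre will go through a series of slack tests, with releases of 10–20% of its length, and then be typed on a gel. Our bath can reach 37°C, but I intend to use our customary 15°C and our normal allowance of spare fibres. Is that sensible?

How well a skinned fibre tolerates warmth appears to depend on how it is held and moved. With glutaraldehyde-fixed ends, a first activation at 15°C and length changes of about 0.05%, roughly 95% of either type can be expected to withstand three minutes of activation at 37°C. In that kind of work, cooling just to save fast fibres is unnecessary.

Your releases are hundreds of times larger, so that expectation does not carry over. Keep your plan.

1. Run both sets of biopsies at 15°C, with identical solutions and starting sarcomere length.
2. Plot release distance against the time taken to take up the slack. Divide the slope by fibre length to obtain unloaded shortening velocity.
3. Apply your normal criteria for force loss and sarcomere disorder.
4. For each type, divide the number needed by your usual slack-test survival fraction and by that type's share of fibres. Mount the larger total.

Report the training effect as measured at 15°C, since its size may differ at body temperature.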